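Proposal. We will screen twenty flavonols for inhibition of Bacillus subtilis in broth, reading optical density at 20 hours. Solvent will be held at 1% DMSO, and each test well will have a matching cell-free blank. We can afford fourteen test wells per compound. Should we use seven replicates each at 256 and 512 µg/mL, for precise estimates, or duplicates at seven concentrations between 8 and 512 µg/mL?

Review. The familiar objection that flavonol colour distorts optical density is met by the matching blanks.

My concern is that the first design samples hydrophobic compounds only near the top of their range. Molecules of that sort may associate or leave solution as they become crowded, and their effect can shrink. Users of nanopore sensors see a comparable pattern: too much greasy peptide yields fewer readable signals, possibly because molecules stick in the pore.

If inhibition falls away similarly here, seven replicates would measure the failure very precisely, while the effective doses went untested. Some of the most potent candidates could be rejected.

Against Staphylococcus aureus, some flavonols can prevent growth at their minimum inhibitory concentration (MIC) but not at two to four times that level. The reason is unsettled, others require high doses or kill outright, and agreement between labs is poor. Whether B. subtilis responds this way needs testing, and only the second design can tell.

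Choose that design, with twofold spacing, since an active window may cover just one or two steps. Calculate inhibition at each concentration without forcing a sigmoid curve, and take forward anything that reaches about 50% at any of them. Repeat apparent reversals with hourly readings over 24 hours, which should separate real windows from pipetting errors. Assign "MIC > 512 µg/mL" only where all seven concentrations permit growth.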